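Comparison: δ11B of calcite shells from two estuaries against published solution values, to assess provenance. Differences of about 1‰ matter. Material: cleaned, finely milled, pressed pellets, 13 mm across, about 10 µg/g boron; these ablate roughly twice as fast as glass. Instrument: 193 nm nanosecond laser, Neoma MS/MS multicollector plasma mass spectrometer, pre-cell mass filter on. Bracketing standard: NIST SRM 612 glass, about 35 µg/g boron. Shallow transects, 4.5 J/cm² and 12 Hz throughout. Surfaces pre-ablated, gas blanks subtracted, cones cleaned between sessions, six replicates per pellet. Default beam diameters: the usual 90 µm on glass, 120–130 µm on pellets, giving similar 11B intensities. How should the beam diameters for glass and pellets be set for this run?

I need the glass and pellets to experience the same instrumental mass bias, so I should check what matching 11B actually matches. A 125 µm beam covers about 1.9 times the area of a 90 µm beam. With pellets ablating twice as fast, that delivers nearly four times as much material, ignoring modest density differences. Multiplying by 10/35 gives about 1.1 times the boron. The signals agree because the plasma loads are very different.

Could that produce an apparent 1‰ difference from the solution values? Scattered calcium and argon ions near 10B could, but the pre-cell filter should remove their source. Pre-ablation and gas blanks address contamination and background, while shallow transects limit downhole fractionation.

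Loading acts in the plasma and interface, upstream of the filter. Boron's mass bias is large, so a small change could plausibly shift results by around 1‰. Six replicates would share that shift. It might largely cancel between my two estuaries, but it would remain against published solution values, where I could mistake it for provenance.

Before equalising the load, though, I should ask whether quantity is the only thing a wider beam changes. It may also change the particle sizes in the aerosol, and so how completely they vaporise. Because the pellets ablate twice as fast, I cannot match both diameter and mass at these laser settings, and my arithmetic cannot tell me which matters more.

Here I have to rely on what has been found experimentally on this instrument. On a Neoma MS/MS with a nanosecond laser, bias tends to be smallest at equal diameters, even for fast-ablating pellets. A sample beam wider than the glass beam pushes δ11B upwards, whereas loading would be expected to lower it. Coarser aerosol is a possible but untested cause, and the trend is established for few materials. Measuring one pellet at 90 and 125 µm against glass held at 90 µm would expose it in my own session.

Dropping to 90 µm roughly halves my pellet signal, but that costs random error, which six replicates help to reduce. I will use 90 µm on both glass and pellets, accept the unequal intensities and loads, and run a similarly pressed carbonate of known solution δ11B to verify accuracy.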